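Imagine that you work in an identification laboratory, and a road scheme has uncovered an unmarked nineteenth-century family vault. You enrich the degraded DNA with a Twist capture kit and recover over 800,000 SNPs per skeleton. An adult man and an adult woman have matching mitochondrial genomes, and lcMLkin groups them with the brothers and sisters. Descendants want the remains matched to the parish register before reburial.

Before you put names on those coffins, ask whether she could be his mother. The software's label rests on k0, the proportion of the genome where neither copy is shared. That estimate can run high enough to make a parent and child look like siblings, despite plentiful SNPs and neat clusters. Genotype errors may contribute, although the cause and frequency are unsettled.

So make a habit of looking at where the sharing lies. A son carries one of his mother's copies everywhere, whereas siblings share zero, one or two in long blocks. Draw one allele per person at each SNP and calculate the mismatch rate in windows, wide enough to separate the levels. Divide by the rate for unrelated people from that population, processed alike. Mother and son hover at 0.75. Siblings step among 1, 0.75 and 0.5.

Next, impute the 1240k sites with GLIMPSE and sum the ancIBD segments longer than 12 cM. Nearly complete sharing indicates parenthood, and about three quarters indicates siblings. Believe these two checks when they agree, and leave the relationship type open when they don't.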